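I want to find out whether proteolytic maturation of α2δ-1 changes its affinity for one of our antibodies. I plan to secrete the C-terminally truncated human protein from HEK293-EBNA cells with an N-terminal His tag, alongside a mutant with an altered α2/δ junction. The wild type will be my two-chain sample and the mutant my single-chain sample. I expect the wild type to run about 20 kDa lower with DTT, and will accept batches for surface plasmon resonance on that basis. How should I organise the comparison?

First establish whether reduction really removes δ from your wild type, because you are likely to be comparing two single-chain proteins. Soluble truncated human α2δ-1 from these cells is mostly uncleaved, yet it still runs about 20 kDa lower when reduced. The reason for that shift is unknown. Your acceptance rule would pass uncleaved batches, and equal affinities would then tell you nothing about maturation.

1. Obtain an antibody against δ, or make C-terminally tagged versions. Your present tag remains with the large chain whether or not the junction is cut.

2. Prepare wild type and mutant with and without DTT, and heat all samples equally. Run a gel that retains 10–25 kDa products, then blot.

3. Locate the C-terminal signal. If it stays in the shifted main band, that species is uncleaved. If it moves to a small band, it indicates cleavage. A weak band near 25 kDa beneath a strongly labelled main band is probably δ from a cleaved minority, and does not qualify the batch.

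4. Incubate each protein in PBS with and without 10 mM DTT overnight at 4 °C. Desalt and measure by linear-mode MALDI-TOF in sinapinic acid.

5. Subtract the reduced mass from the unreduced mass, leaving the sequence mass out of it. Cleavage of your construct would give a difference of about 11 kDa plus any δ glycans. Expect essentially none.

6. If blot and mass disagree, try reducing under denaturing conditions first, since incomplete reduction could conceal cleavage.

7. Classify each batch by its main species, as neither measurement supplies an exact percentage.

Run the maturation comparison, with the same antibody surface, buffer and concentration series, only when you have a preparation whose main species loses both δ and its mass on reduction. If the wild type keeps them, report its affinity as that of mostly uncleaved protein, and make obtaining verified two-chain material your next task.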